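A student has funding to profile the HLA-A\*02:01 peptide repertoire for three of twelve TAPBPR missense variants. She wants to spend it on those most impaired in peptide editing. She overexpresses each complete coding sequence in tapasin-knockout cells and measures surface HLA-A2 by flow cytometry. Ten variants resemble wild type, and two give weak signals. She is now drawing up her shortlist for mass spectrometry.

**Can she exclude the ten that resemble wild type?**

She cannot. With its native anchor and tail, even the TN6 mutant rescues HLA-A2, despite losing binding to folded MHC-I. TAPBPR held in the ER and Golgi probably chaperones nascent molecules, so the defects she wants may be hidden among those ten.

**What should she measure before choosing?**

She should put every luminal domain on the HLA-G transmembrane domain, which allows surface delivery, and repeat the staining. Each fluorescence score is (mutant − vector)/(wild type − vector), with matching anchors. First she should test wild type and TN6 in both formats, since the evidence comes from overexpression in one line. TN6 should score high in the native format and must fall near zero in the chimera before rescue can stand in for editing.

**Which variants should go forward?**

She should favor chimeras that rescue poorly despite normal total and surface TAPBPR. Because failed rescue does not prove inactivity, she should confirm slow peptide exchange with purified ectodomains before paying for mass spectrometry.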